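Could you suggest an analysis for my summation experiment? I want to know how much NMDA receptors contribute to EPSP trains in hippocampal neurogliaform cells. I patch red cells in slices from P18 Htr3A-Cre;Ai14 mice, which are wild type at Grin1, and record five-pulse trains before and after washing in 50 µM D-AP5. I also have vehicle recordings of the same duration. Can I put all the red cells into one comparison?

Most people would start with a paired comparison across all cells, and that is right here.

Pooling misleads when Htr3A-Cre must delete floxed Grin1. Unlike Nkx2.1-Cre, it appears to eliminate NMDA current in only about a quarter of labeled cells and spare half, even in juveniles. Each cell then needs its NMDA/AMPA ratio measured, with escapers serving as controls.

Your Cre only supplies the label, and AP5 blocks receptors regardless of recombination. Subtract each cell's baseline summation from its value in AP5, then compare those changes with vehicle, accounting for animal.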